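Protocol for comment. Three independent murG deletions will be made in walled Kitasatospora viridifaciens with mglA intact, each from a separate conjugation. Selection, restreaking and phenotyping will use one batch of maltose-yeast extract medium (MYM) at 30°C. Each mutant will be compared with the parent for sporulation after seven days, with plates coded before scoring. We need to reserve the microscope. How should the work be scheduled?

Comments. One might fear that the three replicates will be siblings, but separate conjugations rule that out.

The timetable depends more on using a single condition both to obtain the strains and to compare them. Uniformity helps a comparison, but getting through a genetic change may take different conditions from growing after it. Where it does, extra time and replicates are unlikely to supply the missing strains.

In this draft, all three conjugations face the same barrier. Expect no deletions on MYM, an unused booking and a false impression that murG is indispensable. These mutants should be recovered on high-sucrose L-phase medium (LPMA), although once established they develop normally on MYM. The difference is unexplained and recovery rates are unknown, so count forward from confirmed genotypes.

1. Select each conjugation on LPMA, containing 20% sucrose, 25 mM magnesium chloride and 5% horse serum. Allow about a week at 30°C as a first estimate, and keep the plates for two.
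2. Budget further rounds on LPMA for restreaking and finding marker-resistant, backbone-sensitive colonies. The gene is lost during this stage.
3. Verify by sensitive PCR that each line lacks intact murG.
4. Transfer each promptly to MYM and check for hyphae.
5. When all three are ready, plate them beside the parent on your single MYM batch, and book the microscope for seven days later.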